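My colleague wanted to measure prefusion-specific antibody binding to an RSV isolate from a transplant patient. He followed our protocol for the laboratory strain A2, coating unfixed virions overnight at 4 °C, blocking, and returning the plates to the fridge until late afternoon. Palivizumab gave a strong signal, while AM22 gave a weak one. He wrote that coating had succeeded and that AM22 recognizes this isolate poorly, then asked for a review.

The conclusion is premature, because the virions spent about a day refrigerated. Many clinical isolates tolerate 4 °C worse than 20 °C, and sensitive ones can lose much of their prefusion F with total F unchanged. Palivizumab binds either conformation, so it would miss that damage. Success with A2 does not validate the schedule for this isolate.

He should repeat the assay with a fresh aliquot, coating in PBS for one to two hours at 20 °C, then blocking and probing straight away. Speed matters because prefusion F declines even then.

Those settings are provisional, and cold damage is not established for plate-bound virus. To check, he should test both temperatures at baseline, 12 hours, 24 hours and his working duration, using triplicates for each antibody. With background-subtracted AM22 as P and palivizumab as T, he should divide P/(P + T) by its baseline value. A larger fall at 4 °C would implicate refrigeration. If AM22 is weak even at baseline, with no earlier chilling, poor recognition becomes worth investigating.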